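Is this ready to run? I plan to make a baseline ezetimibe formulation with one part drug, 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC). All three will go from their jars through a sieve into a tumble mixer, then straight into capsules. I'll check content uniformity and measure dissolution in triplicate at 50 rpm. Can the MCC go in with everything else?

Best answer. Adding a filler at the outset can matter when the mixture is later wetted and dried, since evaporation may bind the ingredients into a structure with a different release rate. When ezetimibe is loaded from ethanol, having MCC present can slow release. Other formulations get faster and labs disagree, so people using solvent should check both orders of addition against a dry blend.

That effect requires a liquid and a drying step, and your process has neither. Your powders remain dry until the capsule reaches the dissolution vessel. You are making the dry blend itself, so there is no reason to hold the MCC back. Sieve all three, tumble until uniform, fill the capsules, and run the tests you listed.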